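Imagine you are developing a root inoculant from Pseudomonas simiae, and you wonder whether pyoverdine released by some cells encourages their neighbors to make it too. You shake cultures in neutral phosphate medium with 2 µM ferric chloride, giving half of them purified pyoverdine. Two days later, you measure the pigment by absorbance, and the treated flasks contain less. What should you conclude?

You cannot conclude much yet. Your controls were probably starved for iron and producing hard, and the pyoverdine brought iron in. That relief can make an inducer look like an inhibitor.

So change the salt. Add pyoverdine first, ready to bind iron before it precipitates, then fresh ferrous sulfate to 2 µM. Yes, it oxidizes, yet it can hold synthesis down for two days with no chelator. Subtract your dose and compare again. We know little about other species here, so make sure your untreated ferrous cultures grow and remain pale.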